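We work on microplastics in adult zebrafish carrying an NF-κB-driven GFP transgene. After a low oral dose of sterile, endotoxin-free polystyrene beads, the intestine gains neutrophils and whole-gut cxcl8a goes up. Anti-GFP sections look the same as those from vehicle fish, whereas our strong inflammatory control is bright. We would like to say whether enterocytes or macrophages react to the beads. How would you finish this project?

Sort enterocytes and macrophages, and base your answer on qPCR of each fraction. Your sections cannot clear either population. A mild stimulus may induce chemokines without detectably raising GFP, and your bright control validates only large responses. This caution comes from particle-exposed mouse lung and is unconfirmed for your line, so stain tankmates in parallel.

Find the peak with a whole-gut time course, then collect at that time and earlier. Use at least four independent pools each for beads, matched vehicle and your positive control. Sort by lineage markers without gating on reporter GFP, check purity, and keep neutrophils out.

Measure cxcl8a, il1b, tnfa and nfkbiaa against two validated reference genes. Calculate ΔCt as target minus mean reference Ct, and ΔΔCt as bead minus vehicle ΔCt for the same cell type. Fold induction equals 2^(−ΔΔCt).

A fraction responds if several genes rise repeatably, however dark its cells look. Should neither account for the whole-gut increase, suspect cells you discarded or lost. Naming NF-κB as the cause will need direct evidence.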